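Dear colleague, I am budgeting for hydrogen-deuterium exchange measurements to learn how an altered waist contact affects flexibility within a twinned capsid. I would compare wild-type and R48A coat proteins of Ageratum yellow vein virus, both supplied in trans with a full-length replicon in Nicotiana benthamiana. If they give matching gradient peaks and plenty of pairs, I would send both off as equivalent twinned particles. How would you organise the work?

Score the particle junctions by negative-stain electron microscopy before paying for the exchange measurements. Under your conditions, R48A bands like wild type and makes abundant doubles, or adjacent isometric shells, with no detectable geminates. Wild type gives a mixture of doubles and geminates. Matching peaks mainly reflect similar composition, so you would be attributing differences between particle forms to flexibility within one form.

Purify both samples in parallel by the same procedure and dialyse the peaks. Let 10 μL sit on each glow-discharged formvar/carbon grid for 5 minutes. Follow with three 15–20 second water washes and 15 seconds of 2% uranyl acetate, then blot, air dry and image. With sample identities hidden, accept as geminate only those pairs whose halves meet along a straight, full-width line.

Expect to find these in wild type alone. On that result, drop R48A as a source of twinned capsids, report its interface defect, and budget for exchange work only as a comparison of mutant isometric shells with a mixed wild-type population.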